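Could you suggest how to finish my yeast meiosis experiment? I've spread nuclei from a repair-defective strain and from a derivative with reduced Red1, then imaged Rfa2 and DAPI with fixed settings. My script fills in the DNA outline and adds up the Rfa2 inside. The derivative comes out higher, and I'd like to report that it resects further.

Hold that claim until you have compared resection on a hotspot Southern blot and measured break levels. Your filled outline takes in DAPI-poor pockets where RPA can clump without any resection. Lowering Red1 makes this more frequent, which could mimic or exaggerate your result.

Leave those pockets unfilled, tally nuclei containing large clumps, and quantify only foci and tracks on chromatin, including in those nuclei. Alongside, stain rad50S versions of both strains. They make breaks but cannot resect, so their corrected signal should be close to baseline. If it stays high, don't read resection from your images.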